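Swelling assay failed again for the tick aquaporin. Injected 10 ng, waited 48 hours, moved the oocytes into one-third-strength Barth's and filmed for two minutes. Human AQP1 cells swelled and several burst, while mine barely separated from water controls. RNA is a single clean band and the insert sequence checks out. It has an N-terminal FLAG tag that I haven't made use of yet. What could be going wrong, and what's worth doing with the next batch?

Most likely the protein isn't being made well or isn't reaching the surface, since AQP1 shows that the assay works. Use the FLAG tag next: blot total membranes and a surface-biotinylated fraction, with water-injected controls. Warm samples at 37 °C instead of boiling, which can aggregate aquaporins.

1. If there's little protein, suspect translation. Try 25 to 50 ng for three to four days, and check for a Kozak sequence, globin UTRs and a poly(A) tail. Codon optimisation comes next.
2. If it's made but stays inside, suspect trafficking. The tag itself can interfere, so inject an untagged version alongside, and try incubating at 16 °C.
3. If it's at the surface, it may conduct water slowly or prefer solutes. Film for five to ten minutes and compare initial slopes. Also test isotonic Barth's with glycerol or urea replacing the NaCl, where swelling indicates solute entry. Do this first if your sequence groups with the aquaglyceroporins.

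For the next batch, I'd run tagged and untagged RNA at 40 ng, plus AQP1 and water, with ten cells per group per solution on day three. Reserve another twenty tagged cells for the blots.

If it remains stuck inside, move to yeast vesicles or proteoliposomes with stopped-flow measurements, which avoid the need for oocyte surface delivery.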